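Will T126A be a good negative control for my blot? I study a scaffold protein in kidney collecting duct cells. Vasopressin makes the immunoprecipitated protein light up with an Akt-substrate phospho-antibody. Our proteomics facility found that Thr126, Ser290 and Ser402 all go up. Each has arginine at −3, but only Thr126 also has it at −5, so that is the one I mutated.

Probably not. Expect T126A to keep a vasopressin-induced band, though it may be fainter. These antibodies tolerate a missing −5 arginine, which leaves Ser290 and Ser402 as plausible contributors. Your best candidate for a negative control is T126A/S290A/S402A.

Run wild type, the singles and the triple, each with vehicle or vasopressin. Express every signal per unit of recovered scaffold, subtract vehicle from treated, and divide by the same difference for wild type. That gives the fraction retained. You need to measure it, because the evidence on such mutants is sparse and motif fit supplies no percentage.

If the triple still responds, ask the facility which regions it missed and look there for more basic sites. If induction vanishes, check that the scaffold still binds its partners, then restore residues individually to see which produce signal.

For a readout of Thr126 alone, including on endogenous protein, use a site-specific antibody validated against T126A. Also, test PKA and Akt inhibitors alongside known substrates before naming the kinase, since vasopressin raises cAMP in these cells.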